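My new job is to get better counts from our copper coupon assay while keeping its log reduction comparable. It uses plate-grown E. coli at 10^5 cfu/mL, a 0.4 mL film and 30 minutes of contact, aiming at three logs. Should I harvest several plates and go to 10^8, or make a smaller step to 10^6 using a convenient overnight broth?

The small step feels safer only because I'm picturing a ration of biocide divided among cells. Mine comes from a solid, which may deliver more as fast as they remove it.

Copper probably works like that, so my caution could buy nothing. Meanwhile, broth-grown cells are less susceptible, and would make our coupons seem to have lost potency.

I'll use the plates. With agar-grown cells, the reduction can be nearly independent of density from 10^5 to 10^9 cfu/mL, so 10^8 should lift survivors from 40 to 40,000. I'll stay at 30 minutes and suspend in 1/500 nutrient broth. Other labs don't all agree, so I'll verify it with 10^6, 10^7 and 10^8 alongside our usual inoculum, from three independent cultures. Old runs won't serve as the comparison, because the mean can move by about a log between experiments.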